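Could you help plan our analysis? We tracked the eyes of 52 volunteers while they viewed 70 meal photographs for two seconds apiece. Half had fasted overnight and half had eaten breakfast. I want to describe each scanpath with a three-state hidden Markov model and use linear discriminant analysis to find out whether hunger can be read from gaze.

Budget for at least ten complete analyses, with seeds written down beforehand. The models' random initialization can decide whether hunger appears significant, and averaging 70 photographs doesn't reliably cancel it. A permutation test gives no warning because the fits never change during shuffling.

For each seed, fit every scanpath afresh with the same state ordering. Cross-validate photograph by photograph, starting with one principal component because 52 scanpaths support few features. Estimate the scaling, component and discriminant within training folds, never scaling the groups separately.

Then rerun that cross-validation for roughly 2,000 shuffles, each volunteer carrying one shuffled label across all photographs. Calculate p = (1 + b)/(1 + B), where b of B shuffles match or beat your accuracy. Should shuffled accuracy average well above 50%, hunt for leakage before interpreting anything.

Your paper should tabulate all seeds, showing mean and median accuracy, empirical chance and p. Mixed significance means a fragile result, however attractive the best row looks. Finally, test fixation counts and durations, because hunger could alter gaze without making it classifiable.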